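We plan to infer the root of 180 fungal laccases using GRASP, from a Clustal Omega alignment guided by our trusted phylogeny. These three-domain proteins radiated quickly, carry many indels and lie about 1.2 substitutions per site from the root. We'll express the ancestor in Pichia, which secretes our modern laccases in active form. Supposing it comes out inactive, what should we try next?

Most people would blame the host, but your active modern enzymes make that a poor first suspect.

I'd examine the step where sound prior knowledge enters an approximate algorithm. Such steps escape troubleshooting because the input is right, yet their benefits can be uneven, with some outputs actually getting worse.

For deep, gappy radiations, the correct guide tree improves most Clustal Omega ancestors while degrading those nearest the root. This is unexplained, and rests on smaller simulated families reconstructed with FastML, so with GRASP it is only a suspicion. If it holds, inactivity could reflect a wrong sequence.

Try realigning with MAFFT E-INS-i (`--genafpair --maxiterate 1000`), the likeliest to recover a multidomain root. Add PRANK with your guide tree, which helps that program, and Clustal Omega with its own. Reconstruct each untrimmed, always on the trusted phylogeny. Before buying another gene, and ideally before the first, put sequences simulated on your tree through these pipelines and your original one, and choose whichever recovers the known root best.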